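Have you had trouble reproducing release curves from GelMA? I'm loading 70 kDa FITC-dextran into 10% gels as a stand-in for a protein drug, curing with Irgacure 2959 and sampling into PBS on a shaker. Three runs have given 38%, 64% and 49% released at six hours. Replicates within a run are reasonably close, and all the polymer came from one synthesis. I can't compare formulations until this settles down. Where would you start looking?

I'd start with the cure, particularly the temperature of the precursor beforehand. Close replicates and a single polymer batch point to something shared within each day's preparation. At 10%, GelMA physically gels around room temperature, and curing after it has set produces a different network from curing it warm. Dissolve it fully, hold it at 37 °C, use warmed moulds and fix the interval between filling and exposure.

Light dose and initiator come next. Irgacure 2959 absorbs weakly at 365 nm and dissolves slowly, so small differences matter. Make a fresh 0.5% stock in PBS at about 70 °C, check that no crystals remain, and measure irradiance at the gel position after the lamp has stabilised. Cure under a coverslip with 1 mm spacers, which limits oxygen inhibition and fixes thickness. Diffusion time scales with thickness squared.

Then check what you are calling 100%. Curing can bleach FITC, and a variable rinse removes a variable part of the load. Assay any rinse, digest the gels with collagenase at the end, and calculate release against total recovered dextran, using standards in matching digest. Keep samples dark and at pH 7.4, fix bath temperature and shaker speed, and correct for the volume removed at each sampling.

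The quickest test is to split one precursor into gels cured warm or after 30 minutes at room temperature, each at your usual and 1.5 times the exposure, in triplicate. Measure six hour release, with parallel gels for swollen and dry mass. If release tracks swelling, the network is varying, and you will see which setting drives it. If swelling is steady but recovery moves, look at the assay.

Should neither explain it, check the dextran for free dye with a 10 kDa spin filter. Once three independent runs agree, compare formulations side by side with this 10% gel as a reference in every run.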